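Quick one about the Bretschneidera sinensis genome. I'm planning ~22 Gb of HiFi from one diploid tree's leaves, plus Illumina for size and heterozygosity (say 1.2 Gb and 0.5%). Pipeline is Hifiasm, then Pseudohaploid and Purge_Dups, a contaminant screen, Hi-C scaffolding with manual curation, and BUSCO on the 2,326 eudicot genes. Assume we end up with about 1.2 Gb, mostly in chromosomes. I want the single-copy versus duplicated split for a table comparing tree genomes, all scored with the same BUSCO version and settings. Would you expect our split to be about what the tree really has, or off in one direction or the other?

BUSCO calls a gene duplicated when it finds more than one complete copy, and it cannot distinguish true paralogues from two alleles left on separate contigs. Even a tree with no real duplicates could therefore show some. Inflating the duplicated share by ten percentage points, however, would take roughly 120 Mb of redundant sequence at average gene density. At 0.5% heterozygosity, Hifiasm generally pairs alleles well, and two purging steps and Hi-C curation follow. An assembly matching the independent 1.2 Gb estimate and lying mostly in chromosomes leaves little room for that much redundancy.

The opposite risk is that real copies are collapsed or purged. Coverage of about 18-fold is modest and blurs the depth thresholds used for purging, so a few nearly identical tandem copies could be lost. Paralogues from an old whole-genome duplication, though, differ far more than alleles do, especially in introns and flanking sequence, and should assemble separately at full depth. Their wholesale removal would also leave the assembly noticeably short.

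The split should therefore be about what the tree really has, probably within a few percentage points as a rough estimate, with no strong bias in either direction. Scored on the final assembly with the shared version and settings, it is suitable for the table. If the duplicated fraction is high compared with other trees, retained gene duplicates are the likeliest explanation.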